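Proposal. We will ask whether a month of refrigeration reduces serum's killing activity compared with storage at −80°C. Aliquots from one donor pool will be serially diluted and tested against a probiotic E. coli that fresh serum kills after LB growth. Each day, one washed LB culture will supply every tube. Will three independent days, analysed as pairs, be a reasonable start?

Review. Donor variation is the usual objection, but your single pool disposes of it. You also rely on a living indicator, whose earlier conditions can shape its response, much as prior isolation weakens fear learning in mice that watch others being shocked. Indeed, E. coli killed after LB can multiply in serum after minimal medium.

That misleads when histories differ between groups, or when the claim concerns gut bacteria. Your claim concerns serum, and both storage arms meet the same susceptible suspension. LB may set its sensitivity, but cannot create a difference between aliquots.

Proceed with LB and three paired days. Estimate the dilution giving 50% killing in each arm, and report the within-day ratios with their uncertainty.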